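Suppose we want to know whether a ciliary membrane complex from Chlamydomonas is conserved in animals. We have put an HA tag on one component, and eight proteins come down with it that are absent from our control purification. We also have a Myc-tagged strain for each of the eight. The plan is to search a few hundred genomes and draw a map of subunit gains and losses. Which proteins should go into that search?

Most people would pull on each of the eight and keep those that bring back the bait. But authentic subunits can work in one direction only, so that filter might erase much of the complex before you search a single genome.

Ask instead who travels together. Dissolve the membranes gently, run a native gel, and probe for both tags. Put an untagged strain on each blot, because anti-HA can give you a big, convincing band with no tag present. A protein that runs with the bait time after time, and specifically co-precipitates either way round, goes into your search.

What if its lane is empty? Detergent can peel off one component while the others hold together. So dilute the detergent stepwise, following bait and candidate, before you move the tag or demote the protein. If it still only co-precipitates, map it separately as an associated factor.

Not every laboratory sees the same behavior, so test this on your own material, starting with whether the bait complex stays intact in the gel.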